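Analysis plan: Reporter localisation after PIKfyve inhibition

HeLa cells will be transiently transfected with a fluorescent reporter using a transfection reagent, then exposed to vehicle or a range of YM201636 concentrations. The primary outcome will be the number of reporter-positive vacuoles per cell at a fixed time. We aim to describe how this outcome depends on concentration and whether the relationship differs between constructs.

Each count arises from the drug dissolved in a well acting over the exposure time, whereas the concentration on the plot records only what was added. These can differ, because YM201636 precipitates easily in the presence of transfection reagents, as noted informally at the bench. Carryover of reagent is a probable explanation that remains unconfirmed.

A visible response will not be accepted as evidence of full delivery. In HeLa cells, 100 nM for four hours is enough for mild vacuolar accumulation of APP-GFP. A micromolar well could thus lose most of its drug, still score as positive, and be plotted at the wrong concentration.

To enter the analysis, a well must have been handled as follows.

1. Its drug will be diluted in fresh medium kept apart from all transfection reagent.
2. Its old medium will be removed, and the cells will receive at least three washes with complete medium. This applies equally to controls, at every dose and with any brand of reagent.
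3. After dosing, it will be examined microscopically for precipitate, and the finding will be logged before vacuoles are scored.

Each run will also include mock-transfected and untransfected wells, washed alike and given a shared preparation of drug medium. Their vacuoles will be counted at an early time, ahead of saturation. A weaker response in the mock-transfected wells will prompt a review of delivery before constructs are compared. A mock-transfected vehicle well will serve as the visual reference for particles of reagent.

Precipitate in untransfected wells will be taken to indicate a problem with the stock, dilution or dose, which will be corrected before the run is repeated. Any well containing drug precipitate will be reported as having an unknown dissolved concentration, however vacuolated its cells are. Concentration-response curves will be fitted only to washed wells that pass inspection.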